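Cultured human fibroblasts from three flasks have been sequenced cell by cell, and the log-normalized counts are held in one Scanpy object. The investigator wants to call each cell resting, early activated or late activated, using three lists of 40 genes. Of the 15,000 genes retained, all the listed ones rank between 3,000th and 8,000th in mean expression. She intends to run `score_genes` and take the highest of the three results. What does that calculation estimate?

Write the expression of gene g in cell i as x(g,i) = m(g) + d(g,i), where m is the gene's mean over all cells and d is that cell's departure from it. Subtracting controls from markers gives

score(i) = [average marker m − average control m] + [average marker d − average control d].

The second bracket carries the cell's state. The first is a constant belonging to the list, and it can decide the label among related states if it is large. That happens when markers occupy the highest of the 25 expression bins, where gene means differ widely and controls match poorly.

Here, each bin contains about 15,000/25 = 600 genes. Markers ranked 3,000th to 8,000th lie far below the top 600, in narrow bins whose members have almost equal means. The first bracket is therefore close to zero for all three lists, and each score estimates relative marker expression from a common baseline.

The investigator can proceed as intended, running `score_genes` once per list on the combined object and giving every fibroblast its highest-scoring label.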